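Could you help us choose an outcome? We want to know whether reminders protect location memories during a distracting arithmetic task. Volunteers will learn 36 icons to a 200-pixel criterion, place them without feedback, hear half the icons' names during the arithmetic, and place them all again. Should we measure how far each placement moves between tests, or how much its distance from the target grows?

The choice turns on how much your criterion lets pass. People who are told that a rough answer is good enough tend to keep it, and that answer is presumably what a reminder revives.

Your spoken names may thus protect positions that are already off target. An unprotected icon starting 100 pixels out can slide 30 sideways while its error grows by just 4. Subtracting errors could make real protection look negligible.

I would make movement between the two placements primary, and report target error beside it. Remove likely baseline guesses and match the reminded and unreminded sets on baseline error. Before separating conditions, check that most volunteers' final placements lie nearer, on average, to their earlier ones than to the targets. If so, compare movement between sets within each person; otherwise use error.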